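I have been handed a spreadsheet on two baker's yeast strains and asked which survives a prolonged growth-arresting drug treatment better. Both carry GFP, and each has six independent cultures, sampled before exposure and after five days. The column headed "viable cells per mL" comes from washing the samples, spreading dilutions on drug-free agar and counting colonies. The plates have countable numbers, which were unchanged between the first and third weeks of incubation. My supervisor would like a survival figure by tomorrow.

I should calculate ordinary surviving fractions and compare the strains directly. I would hesitate if "viable" meant green or dye-excluding, because drug-arrested cells can look that way without ever dividing again. Such counts can even put strains in the wrong order, and I would then need to follow washed cultures to see how many grew back.

Here, though, the numbers come from colonies on drug-free agar. Everything counted has already resumed division, and intact cells that cannot divide have contributed nothing. The stable counts also give me no reason to think that the plates were read too early. A separate recovery experiment is unnecessary for this question.

For each culture, I will check that colony-forming units per mL equal colonies multiplied by the dilution factor and divided by the volume plated in mL. I will divide the post-treatment value by the starting value, take log10, and compare the strains with Welch's t-test, using the six cultures as replicates. Tomorrow's figure will show every culture and each strain's geometric mean survival with its confidence interval.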